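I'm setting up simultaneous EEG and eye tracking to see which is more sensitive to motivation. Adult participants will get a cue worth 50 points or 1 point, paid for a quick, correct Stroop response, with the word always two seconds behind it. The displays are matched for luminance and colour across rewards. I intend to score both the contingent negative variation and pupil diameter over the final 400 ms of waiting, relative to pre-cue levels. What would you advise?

Your scoring would shortchange the pupil. Here, higher stakes accelerate dilation around the word while leaving no detectable difference in pre-target diameter measured from before the cue.

Fit a line to each participant's mean pupil trace per reward, from 700 ms before the word to 300 ms after, and test the paired slopes. Diameter right after onset also responds to reward if baselined to the preceding half second, so avoid concluding that only rate carries the signal.

Use the standardised slope effect as the pupil's entry in your EEG comparison.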